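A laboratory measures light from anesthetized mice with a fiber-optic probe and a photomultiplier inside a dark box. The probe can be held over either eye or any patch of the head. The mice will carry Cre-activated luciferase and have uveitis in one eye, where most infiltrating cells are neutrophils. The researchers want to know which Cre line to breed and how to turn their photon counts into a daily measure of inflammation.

Let S be light from the infiltrate, B light from tissue around each eye, and H light from head fur. A session factor g, reflecting such things as luciferin delivery, scales them all. After dark-count subtraction, a simple model gives:

Inflamed eye = g(S + B)

Fellow eye = gB

Fur = gH

Dividing by an earlier reading leaves changes in g looking like disease. Subtracting the fellow eye removes B, and dividing by fur removes g:

D = (inflamed − fellow) / fur = S/H.

Subtraction does not remove the fluctuations in B, however. If these rival S, the infiltrate disappears into noise, however pure it is. A driver must therefore be chosen for contrast in the living mouse, whichever detector is used.

That favors LysM-Cre, despite its broad myeloid labeling. The nominally more specific S100A8-Cre can leave the eyes indistinguishable, possibly because glowing skin raises B. That explanation is untested and the ranking has little evidence behind it, so pilot LysM with the probe. Average three or four readings per site, and require D to exceed baseline and sham values and track flow cytometry.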